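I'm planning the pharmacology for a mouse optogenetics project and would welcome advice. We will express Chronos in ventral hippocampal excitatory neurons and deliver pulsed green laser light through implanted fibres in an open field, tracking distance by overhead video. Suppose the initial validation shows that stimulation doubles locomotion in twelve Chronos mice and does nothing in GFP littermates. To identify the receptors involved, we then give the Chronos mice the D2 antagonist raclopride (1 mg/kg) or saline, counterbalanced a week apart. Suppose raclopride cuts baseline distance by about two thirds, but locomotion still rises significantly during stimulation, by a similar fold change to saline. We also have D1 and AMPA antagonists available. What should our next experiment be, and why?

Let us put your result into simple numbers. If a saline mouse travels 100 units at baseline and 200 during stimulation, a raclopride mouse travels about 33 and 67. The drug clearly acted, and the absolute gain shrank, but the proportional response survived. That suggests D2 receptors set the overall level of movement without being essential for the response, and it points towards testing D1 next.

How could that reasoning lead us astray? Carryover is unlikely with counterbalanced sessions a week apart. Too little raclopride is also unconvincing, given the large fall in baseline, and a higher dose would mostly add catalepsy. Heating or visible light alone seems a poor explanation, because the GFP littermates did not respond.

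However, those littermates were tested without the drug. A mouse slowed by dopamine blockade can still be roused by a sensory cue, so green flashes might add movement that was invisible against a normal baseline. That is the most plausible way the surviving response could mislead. How large would it need to be? Only about 33 units, a third of what an undrugged mouse covers anyway. A few bouts of roused walking could provide that, so the matching fold change offers little reassurance. A surviving Chronos effect and a blocked one replaced by a response to the flashes could give the same tracks.

I cannot tell from the present facts which is happening. That has to be measured in drugged mice without the opsin. The answer also determines what follows, since the case for turning to D1 or AMPA rests on D2 blockade having failed.

Next, then, I would repeat the raclopride and saline crossover with the GFP littermates alongside the Chronos mice, using the same dose and light. Compare the added distance between groups within each treatment, in absolute units. Only a reliably larger gain in drugged Chronos mice than in drugged GFP mice would show that the optogenetic response persists. Similar gains would leave you unable to claim that D2 receptors are dispensable. I am quite sure this is the right next step, and I would leave the role of D2 open until it is done.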